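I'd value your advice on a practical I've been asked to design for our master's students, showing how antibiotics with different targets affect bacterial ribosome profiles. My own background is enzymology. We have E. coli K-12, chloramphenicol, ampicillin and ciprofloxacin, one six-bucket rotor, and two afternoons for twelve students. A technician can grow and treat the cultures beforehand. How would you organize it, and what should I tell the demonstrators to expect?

I'd run six pairs with one gradient each: two untreated, two chloramphenicol, one ampicillin and one ciprofloxacin. Code the samples and have students predict the profiles.

Ask the technician to treat 100 mL cultures at OD600 0.4 for ten minutes at 37°C, using 100, 50 and 1 µg/mL of the respective drugs. Chill, pellet and lyse by lysozyme and freeze-thaw in 20 mM Tris pH 7.5, 100 mM ammonium chloride and 10 mM magnesium chloride, with RNase-free DNase. Clarify and store at −80°C. Omit the chloramphenicol many protocols add at harvest, since it blurs your comparison.

On afternoon one, load about 10 A260 units onto premade 10 to 40% sucrose gradients in that buffer. Spin at 35,000 rpm for 2.5 hours at 4°C in an SW41 or equivalent, then allow an hour for fractionation. Use afternoon two for reading fractions and analysis.

Demonstrators should expect 30S, 50S, a dominant 70S and then polysomes. Chloramphenicol stalls elongation and preserves polysomes, much like trapping an enzyme intermediate. Ampicillin (cell wall) and ciprofloxacin (gyrase) should resemble untreated, which is the lesson. Longer treatments muddy this through lysis and stress.

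Have the technician rehearse once and keep the traces as backups. Missing polysomes everywhere suggest RNase, while missing 70S suggests too little magnesium.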